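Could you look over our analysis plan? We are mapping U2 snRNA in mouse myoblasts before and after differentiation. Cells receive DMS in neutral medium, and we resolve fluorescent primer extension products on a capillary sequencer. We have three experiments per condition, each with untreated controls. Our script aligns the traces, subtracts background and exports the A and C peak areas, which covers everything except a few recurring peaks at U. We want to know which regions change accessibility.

Those recurring U peaks come from cellular RNA, so they could mark pseudouridines, which seem more DMS-reactive than ordinary uridine. A capillary reads the same reverse transcription stops as a gel, and your export is discarding them.

1. Export again, displaying separately all U and G peaks that reproducibly exceed background. Mask them only for folding.
2. Compare the U positions with annotated U2 modifications.
3. React denatured, DMS-free RNA from both conditions with the carbodiimide CMCT (0.17 M, urea-bicine-EDTA near pH 9, 37 °C, 10 minutes). Precipitate it, then strip ordinary G and U adducts in 50 mM sodium carbonate with 2 mM EDTA (pH 10.4, 37 °C, four hours).
4. Run extensions alongside no-CMCT controls. Peaks shared by both assays probably represent accessible pseudouridines, while DMS-only peaks may reflect local structure.
5. Include U and G in your differentiation comparison. A 1.5-fold change averaged over your three experiments is the conventional cutoff, though it does not prove protein contact.

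Support for this association is thin and varies between laboratories, so let your own CMCT traces decide the labels.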